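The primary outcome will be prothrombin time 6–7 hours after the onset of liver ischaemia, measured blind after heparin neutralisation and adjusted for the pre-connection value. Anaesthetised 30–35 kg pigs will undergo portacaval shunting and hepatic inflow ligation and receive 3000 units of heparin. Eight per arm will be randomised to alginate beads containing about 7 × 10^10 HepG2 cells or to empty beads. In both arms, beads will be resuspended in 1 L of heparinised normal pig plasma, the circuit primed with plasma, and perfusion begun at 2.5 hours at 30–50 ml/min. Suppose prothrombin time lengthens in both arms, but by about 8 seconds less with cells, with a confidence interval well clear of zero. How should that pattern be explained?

Your priming plasma is the first thing to consider, because a litre or more is comparable to the pig's own plasma volume and supplies plenty of clotting factors. But both arms receive it at the same time. It should blunt the deterioration in both, and could only create the gap if the cell arm received substantially more. With matched bead and plasma volumes, it won't explain 8 seconds.

The assay deserves a look too. Prothrombin time was developed for human plasma and assumes that the reagent supplies the trigger and that anticoagulants aren't limiting. Your samples contain pig factors, heparin and possibly tissue factor shed by tumour-derived cells. Neutralisation deals with heparin within the reagent's capacity, and the large excess of thromboplastin should swamp shed tissue factor. Species differences affect the absolute times in both arms, although any human factors may register disproportionately, so I wouldn't convert the result into a human INR.

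The harder question is whether the cells can make enough factor in about four hours. With a half-life of around five hours, factor VII is replaced by roughly 40% in that time by a whole liver. If your cells manage something like a tenth of that output, they add only a few percent of normal activity. That could be worth several seconds in severely depleted plasma, where the clotting curve is steep, but very little when prolongation is mild. Reduced consumption or less fluid dilution in more stable animals could supply the remainder.

I would explain the pattern as progressive coagulopathy from the ischaemic liver, partly offset by a real effect of the cells beyond that of the plasma, beads and circuit. Factor secretion is a plausible contributor, but prothrombin time alone can't assign it the whole 8 seconds. To make that claim, measure factor V and VII activities and human-specific factor antigen, alongside fibrinogen and fluid balance.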